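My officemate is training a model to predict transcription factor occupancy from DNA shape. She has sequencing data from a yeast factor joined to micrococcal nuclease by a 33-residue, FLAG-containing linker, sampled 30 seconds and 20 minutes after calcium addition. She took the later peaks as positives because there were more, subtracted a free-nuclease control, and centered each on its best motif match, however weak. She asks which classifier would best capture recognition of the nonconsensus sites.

Fix the training labels before choosing a classifier. Late peaks with poor motifs may be incidental cuts in open chromatin near real sites. Free nuclease would not account for these, because it is not concentrated at those sites. That mechanism is unproven, and labs disagree about whether such peaks represent binding.

Call the positives from the 30-second sample. Keep late, poor-motif peaks unlabeled until an independent assay, such as ChIP-exo, supports them.

Next, draw random genomic positions and apply the identical best-match search, centering and strand alignment. Selecting even weak matches can create an average shape pattern, which a model could learn without learning anything about binding. Compare shape profiles and the fraction of each set within 250 bp of a strong site. If the late peaks resemble the random set in shape but cluster near strong sites, they offer no good evidence of shape recognition.

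Keep the present linker, since shortening it may stop cleavage without tightening it. If she needs orientation labels, use early cuts at strong motifs, with the tag on the terminus nearest DNA.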